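To confirm scabies, a microscopist searches skin scrapings for mites, eggs and droppings. Many slides, though, hold severed legs or shell scraps with no whole specimen, and a reader trained on the standard checklist may pass them as negative.

To trace Staphylococcus aureus CC398 to livestock, microbiologists test three DNA variants. These mark the farm lineage common in Europe and North America, so a different animal lineage in China is labelled human.

Both tests mistake the familiar version for the whole category.

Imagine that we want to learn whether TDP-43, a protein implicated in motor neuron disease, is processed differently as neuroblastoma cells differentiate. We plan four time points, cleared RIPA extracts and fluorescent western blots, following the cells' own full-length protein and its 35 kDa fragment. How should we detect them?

Again one test must cover a familiar form and a less familiar one, which it may silently omit. The antibody is our checklist, and the fragment our severed leg. Missing it would make a changing process look static.

The popular antibody Proteintech 10782-2-AP can do just this, showing full-length protein without the scarce fragment, although it was raised against an overlapping region. Unlike the other blind spots, this one has no known explanation, and not every laboratory finds it. Start with Abcam ab57105, diluted 1:1,000, overnight at 4°C. Before the time course, compare both antibodies on undifferentiated and differentiated extracts, overexposing to find the fragment, and keep whichever measures it clearly above background.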